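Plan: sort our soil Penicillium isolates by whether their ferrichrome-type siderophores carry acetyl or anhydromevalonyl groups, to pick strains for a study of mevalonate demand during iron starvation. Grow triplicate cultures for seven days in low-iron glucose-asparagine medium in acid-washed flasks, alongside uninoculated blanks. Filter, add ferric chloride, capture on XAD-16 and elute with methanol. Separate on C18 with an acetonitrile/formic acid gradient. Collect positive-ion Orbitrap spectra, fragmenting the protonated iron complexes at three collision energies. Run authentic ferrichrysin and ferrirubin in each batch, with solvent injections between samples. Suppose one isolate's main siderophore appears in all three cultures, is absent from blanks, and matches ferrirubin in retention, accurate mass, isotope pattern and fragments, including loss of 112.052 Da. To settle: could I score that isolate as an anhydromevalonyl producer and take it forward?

What could match ferrirubin this closely and still belong in the other category? Identification against a standard works best for compounds whose alternatives differ in mass, fragmentation or retention. Fungal siderophores include close isomers, so I cannot assume that holds for the exact compound name.

The obvious candidate is ferrirhodin, which shares ferrirubin's formula and peptide ring but carries cis rather than trans anhydromevalonyl groups. Its fragments could be nearly identical, and without a standard I could not promise that this gradient separates the two. However, the isolates are being sorted by acyl class. Both isomers carry anhydromevalonyl groups derived from mevalonate, so confusing them would change neither the score nor the reason for selecting the strain.

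Could an acetyl siderophore mimic the result? Ferrichrysin is lighter by about 210 Da and is run alongside. The 112.052 Da loss fits C6H8O2, as expected for an anhydromevalonyl group, whereas acetyl would give a ketene loss of 42.011 Da. Coprogens and fusarinines also carry anhydromevalonyl units, so that loss alone would not establish a ferrichrome, but their usual intact masses differ. Iron complexes can be harder to fragment than ordinary peptides, yet here the informative fragments appear and match a standard measured in the same form.

Carryover from the standard is addressed by the solvent injections, and medium contamination by the uninoculated blanks. Neither is a convincing source for the main siderophore in all three cultures. Ferric chloride, resin and methanol would not plausibly install these acyl groups. The filtrate could miss an acetylated siderophore held inside the mycelium, but that would not undo the positive finding. Nor does the score need to establish how much mevalonate is consumed, since that is the next study's question.

I would score the isolate as an anhydromevalonyl producer and take it forward as planned. I am highly confident that the risk of assigning the wrong acyl class is small.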